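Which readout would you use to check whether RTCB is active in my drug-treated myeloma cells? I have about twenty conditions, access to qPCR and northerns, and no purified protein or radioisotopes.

I'd use qPCR for XBP1 splicing after a short ER stress challenge. RTCB joins the exons that IRE1 cuts, so the spliced junction reports ligation, and twenty conditions are easily manageable.

1. Split each condition into vehicle and thapsigargin, about 300 nM for the last three hours. The challenge matters because basal splicing varies in myeloma cells.

2. Measure spliced, unspliced and total XBP1 plus two stable reference genes, in three biological replicates. Use random priming so that cleaved RNA is represented.

3. Include RTCB knockdown as your reference for lost ligation, and an IRE1 inhibitor such as 4µ8C for lost cleavage.

4. Compare the patterns. Normal induction of spliced XBP1 means RTCB is active. Low spliced with preserved unspliced suggests reduced IRE1 cleavage, while loss of both suggests failed ligation or reduced transcription.

Take the best few hits to a northern with biotin or digoxigenin probes. Accumulating XBP1 cleavage fragments support a ligation defect, although they can decay quickly. Unligated exons from an intron-containing tRNA, such as Tyr, provide evidence independent of IRE1, and are the better primary readout if your drugs disturb ER stress signalling, as proteasome inhibitors do. Oxidation can inhibit RTCB, so two hours of 1 mM hydrogen peroxide or 100 µM menadione offers a quick positive control for the Tyr blot. This may not hold in every line, so check it against your knockdown.

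A little RTCB can sustain considerable splicing, so your knockdown must be deep, and a normal result doesn't exclude partial inhibition. Harvest before the drugs cause appreciable death.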